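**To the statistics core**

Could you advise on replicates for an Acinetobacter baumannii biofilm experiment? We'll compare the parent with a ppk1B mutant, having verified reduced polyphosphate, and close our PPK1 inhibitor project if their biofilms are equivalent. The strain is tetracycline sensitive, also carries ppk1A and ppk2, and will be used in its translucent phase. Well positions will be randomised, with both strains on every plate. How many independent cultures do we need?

**Reply**

Plate effects are the usual concern, but your randomised, shared plates deal with those. What limits you is that a single gene represents a target with several versions. Depleting their common product doesn't establish that you've removed the version responsible for the trait, and replication can't repair that gap. You could show equivalence very precisely and still close a sound project.

In this species, a ppk1B mutant can have low polyphosphate and ordinary biofilm, while a ppk1A mutant has ordinary polyphosphate and poor biofilm. No mechanism is known, and other groups' results are mixed, so it needs checking in your strain.

Please budget for four genotypes: the parent and a mutant of each kinase, matched for passage. Pilot them with three independent cultures each, recording biofilm and polyphosphate separately, and exclude none for having normal polyphosphate. We'll size the full experiment from that variance and the smallest reduction you care about. Reserve time for complementation, and for combined mutants should all the singles retain biofilm.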